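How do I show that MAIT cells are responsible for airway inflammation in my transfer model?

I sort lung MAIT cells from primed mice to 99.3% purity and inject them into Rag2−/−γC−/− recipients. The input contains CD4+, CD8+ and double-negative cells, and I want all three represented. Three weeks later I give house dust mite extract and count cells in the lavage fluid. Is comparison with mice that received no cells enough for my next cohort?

Best answer: You also need a cleanup after transfer. In these empty hosts, the few conventional T cells that escape sorting can reach roughly a tenth of the graft within two weeks, and they could drive your response.

Inject 10^5 MAIT cells intravenously. Give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2, repeat on day 5 or 6, and stop. Start the allergen at least two weeks after transfer.

You might expect this to leave only double-negative MAIT cells. However, while conventional T cells become undetectable, the expanding MAIT population ends up near its usual frequency, with all three subsets in roughly normal proportions. Carrying the target does not necessarily mean lasting loss.

The mechanism is unknown and the evidence is limited, so pilot treated against untreated recipients. Confirm that tetramer-negative T cells disappear, count MAIT cells, and compare their subsets with the input. If a coreceptor stain vanishes, exclude masking by leftover antibody. Finally, give antibody to hosts without cells to control for its effects on lavage counts.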